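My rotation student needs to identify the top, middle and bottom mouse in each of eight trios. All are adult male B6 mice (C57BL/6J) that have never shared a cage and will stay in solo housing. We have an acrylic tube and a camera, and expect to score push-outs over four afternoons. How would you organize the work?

Give each trio a round robin of resident-intruder encounters first, and accept its tube ranks only when they repeat. With tube contact alone, unfamiliar males housed this way trade wins for the week or so of testing, so four afternoons could yield an order that is just noise. The encounters are followed by steadier ranks, although the evidence is slim and not every lab sees the same thing. Your student should confirm it locally.

Choose non-littermates within two weeks of age and about two grams, housed alone for about five days beforehand and throughout. Each male hosts each of his two opponents once, under dim red light, for 30 minutes to 1 hour. Track body weight, which drops during the protocol.

Next, run two tube round robins daily for at least seven days, reversing the order in the second, and follow Elo ratings. Assign top, middle and bottom wherever positions stay fixed for at least four round robins. Leave any other trio unlabeled, try further encounters and retest it.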